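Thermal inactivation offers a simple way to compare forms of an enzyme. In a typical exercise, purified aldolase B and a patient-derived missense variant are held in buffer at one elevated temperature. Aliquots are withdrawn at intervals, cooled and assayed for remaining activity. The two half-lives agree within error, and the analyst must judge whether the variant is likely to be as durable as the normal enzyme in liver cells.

An inactivation half-life depends on the medium as well as the protein. Crowded cytoplasm favours aggregation, so enzymes that decay alike in dilute buffer may differ there. Heat both at equal concentration, with and without 30% (w/v) Ficoll 70. Assay at one low final Ficoll concentration, normalising to matched unheated controls. For each medium, divide the variant's half-life by the wild type's. A reliably smaller ratio in Ficoll reveals a weakness that buffer missed. The frequency of such cases is unknown, so run all four combinations before declaring a variant stable.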